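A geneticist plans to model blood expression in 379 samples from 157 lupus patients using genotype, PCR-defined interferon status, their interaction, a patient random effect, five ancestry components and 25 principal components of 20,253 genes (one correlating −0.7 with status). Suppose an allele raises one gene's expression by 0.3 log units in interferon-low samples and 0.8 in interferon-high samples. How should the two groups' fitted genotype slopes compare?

Let's start with what the interaction coefficient responds to. It measures how much the expression difference between genotypes changes with interferon status, after the covariates are accounted for. With low status coded as zero, the genotype term is the low-group slope, and adding the interaction gives the high-group slope.

We might worry that the component correlating −0.7 with status will absorb our signal. It shares about half its variance with status, so it can take much of the status main effect and roughly double that coefficient's variance. But our signal is the contrast between genotypes within each status group. To remove it, the components would have to track the genotype-by-status product itself. They summarize 20,253 genes, and one locally regulated gene contributes almost nothing to them. An allele controlling a broad expression programme could be different, but nothing here suggests one. Subtracting the shared interferon response therefore leaves the slopes essentially intact, and removing background variation will probably sharpen them.

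Could something else produce the same pattern? If interferon-high blood contained more of a cell type in which the allele acts, we could see a steeper slope without any change in regulation inside those cells. Additive components would not necessarily remove that. It matters for a later claim about mechanism, but it doesn't alter the slopes we have stipulated for blood. If there were no interaction at all, we would see parallel lines, perhaps offset by interferon status, and adjusting for the correlated component would mainly change that offset.

We should therefore expect fitted slopes of about 0.3 log units per allele in interferon-low samples and 0.8 in interferon-high samples, giving an interaction of about +0.5. Its precision will depend on allele frequency, residual noise and the balance between groups, but the model is suitable as planned.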